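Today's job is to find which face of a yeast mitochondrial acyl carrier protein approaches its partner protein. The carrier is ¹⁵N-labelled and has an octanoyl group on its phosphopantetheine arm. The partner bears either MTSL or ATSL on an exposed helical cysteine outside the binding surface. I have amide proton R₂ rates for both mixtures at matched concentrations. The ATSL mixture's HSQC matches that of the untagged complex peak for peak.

I will subtract the rates as usual, taking Γ₂ = R₂(MTSL) − R₂(ATSL), and map the large values onto the carrier. ATSL would concern me if it were attached to the flexible arm, where its altered head group can create two long-lived states and double important peaks. In that case I would reduce the MTSL sample with ascorbate for my reference. Here the tag is on the partner's surface, and the arm has identical cargo in both mixtures. The clean overlay supports the reference, so I can use it.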